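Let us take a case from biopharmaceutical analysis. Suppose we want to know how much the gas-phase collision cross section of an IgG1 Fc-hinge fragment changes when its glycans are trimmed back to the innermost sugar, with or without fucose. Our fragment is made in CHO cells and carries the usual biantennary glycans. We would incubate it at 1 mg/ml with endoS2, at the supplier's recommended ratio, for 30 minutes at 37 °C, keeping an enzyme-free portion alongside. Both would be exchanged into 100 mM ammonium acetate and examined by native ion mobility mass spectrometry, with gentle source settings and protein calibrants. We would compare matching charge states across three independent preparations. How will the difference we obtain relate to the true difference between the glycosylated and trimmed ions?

Let's put numbers on the digestion first. At roughly 53 kDa, our fragment is about 20 µM, carrying 40 µM glycan. Could the enzyme leave enough behind to blur the comparison? Biantennary Fc glycans are excellent endoS2 substrates, and the recommended ratio is designed for near-complete cleavage in about this time. Even 5% surviving glycan would dilute the difference by only about 5% if we pooled everything. We needn't pool, because each remaining glycan adds roughly 1.2 kDa, or about 100 m/z at 12+, so incompletely trimmed ions are easily excluded.

Next, we set the effect against calibration error. Trimming removes roughly 4–5% of the mass, which at constant density would reduce the cross section by about 3%, with any change in packing on top. Absolute calibration may also be off by a few percent, but these ions have similar masses and mobilities and identical charges, so they share nearly the same scale error. A 3% scale error turns a 3% difference into about 3.1%.

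Our measured difference should therefore track the true difference between the ions in both sign and size, within the repeatability of the measurement. We should expect the trimmed ions to be smaller, probably by a few percent.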